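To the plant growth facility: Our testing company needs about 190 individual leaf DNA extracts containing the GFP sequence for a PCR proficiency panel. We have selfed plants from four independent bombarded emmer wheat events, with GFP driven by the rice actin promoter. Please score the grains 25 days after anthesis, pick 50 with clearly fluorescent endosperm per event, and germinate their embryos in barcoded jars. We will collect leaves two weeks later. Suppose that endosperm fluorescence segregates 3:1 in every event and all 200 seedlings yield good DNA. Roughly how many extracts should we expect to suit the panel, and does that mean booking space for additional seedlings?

Selection is made on endosperm, whereas the DNA comes from the embryo's leaves, so the estimate depends on those tissues sharing the transgene. In wheat, the egg and both polar nuclei descend from one megaspore, and the two sperm cells descend from one microspore. Endosperm and embryo therefore inherit the same alleles, differing only in dosage. Fertilization by sperm from different pollen grains is too rare to consume a margin of ten plants.

The grain also carries maternal tissue, which could fluoresce regardless of embryo genotype, and it has some autofluorescence. Neither explains clear endosperm fluorescence segregating 3:1, because a maternal or background signal would be broadly shared among grains on a plant. The dark quarter provides a built-in comparison and is discarded before germination, so the three-quarters factor must not be applied again.

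Bombardment can introduce rearranged fragments and silent copies at additional loci. These could make a dark grain PCR-positive, but they cannot make a fluorescent grain lack GFP sequence. Likewise, weak activity or silencing of the rice actin promoter in leaves would alter expression without removing the template. Any chimerism in the original transformants does not pass into individual progeny, each of which develops from a single zygote.

Among the selected seedlings, about one third should be homozygous and two thirds hemizygous. Both satisfy a panel requiring the presence of the sequence. Germination and extraction losses need no allowance, since all 200 are stipulated to yield good DNA.

Expect essentially all 200 extracts to contain the GFP sequence and suit the panel, about ten more than required. This follows with high confidence from double fertilization. Proceed with 50 fluorescent grains per event, and book no additional seedling space.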